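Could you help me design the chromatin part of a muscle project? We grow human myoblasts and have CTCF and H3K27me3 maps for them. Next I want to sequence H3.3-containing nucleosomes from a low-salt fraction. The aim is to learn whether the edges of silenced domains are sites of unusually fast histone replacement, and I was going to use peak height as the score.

Peak height scores H3.3 enrichment, and at boundaries it can point the wrong way for replacement. In fly S2 cells, site-averaged low-salt H3.3 peaks at dCTCF-bound boundaries and several other types while metabolic labeling of new histones dips. GAGA factor sites show a rise in both. This pattern isn't established in human cells, so make the comparison in yours.

Obtain metabolic labeling, such as CATCH-IT, and nucleosome density from the myoblasts. Classify edges by the proteins bound within 1 kb, then average all three signals across each class and its surroundings. Where H3.3 goes up and labeling fails to follow, don't use H3.3 to infer replacement.

You may wonder why the fly readouts disagree. Possibly those nucleosomes are replaced slowly but favor H3.3. Alternatively, the scarcity of nucleosomes there could reduce the labeling signal while low-salt extraction favors the remaining H3.3 particles. Neither explanation is established, and your plan doesn't depend on choosing, since under either one the peak is no evidence of speed. Base your replacement analysis on myoblast labeling, read beside density.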